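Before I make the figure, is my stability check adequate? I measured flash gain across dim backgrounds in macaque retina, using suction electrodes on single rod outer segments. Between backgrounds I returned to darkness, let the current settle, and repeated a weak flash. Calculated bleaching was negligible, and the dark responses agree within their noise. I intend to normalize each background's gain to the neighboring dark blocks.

Yes, go ahead. Repeated darkness is unreliable in On parasol ganglion cells, where a circuit nonlinearity suppresses weak responses by an amount that depends on previous light. Those recordings call for dark data first and a recurring reference near 0.05 R*/rod/s. You are measuring outer segment current, which arises upstream of that circuitry, so dark blocks are a suitable control.

Divide each baseline-subtracted response by its flash strength, then divide by the mean gain of the two adjacent dark blocks. Their agreement supports your reading that the rods stayed stable.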